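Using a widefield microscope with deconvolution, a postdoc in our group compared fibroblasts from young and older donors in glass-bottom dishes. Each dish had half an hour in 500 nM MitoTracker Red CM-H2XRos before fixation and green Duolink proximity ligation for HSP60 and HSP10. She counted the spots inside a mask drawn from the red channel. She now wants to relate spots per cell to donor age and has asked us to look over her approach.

The dishes that provide her mask should not provide her counts. This dye treatment can suppress spot numbers, and deconvolution cannot recover missing signal. Donors may also differ in membrane potential, and so in dye uptake, which could distort an age trend. She should process two dishes per donor together, counting whole-cell spots in one without MitoTracker and staining the other for location and mitochondrial content. Immunofluorescence is preferable for content if potential varies. Little is known about the size of the loss, so she should check it in identically imaged pairs.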